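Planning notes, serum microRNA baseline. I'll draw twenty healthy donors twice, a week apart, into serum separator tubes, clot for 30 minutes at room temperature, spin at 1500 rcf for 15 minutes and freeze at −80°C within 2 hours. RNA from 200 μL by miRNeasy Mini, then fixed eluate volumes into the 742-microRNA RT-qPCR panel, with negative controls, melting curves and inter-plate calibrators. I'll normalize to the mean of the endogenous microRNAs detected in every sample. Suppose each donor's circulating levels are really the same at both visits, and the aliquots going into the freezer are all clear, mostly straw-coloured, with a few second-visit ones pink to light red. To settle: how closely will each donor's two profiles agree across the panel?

The pink aliquots deserve a calculation, because that colour in clear serum usually means free haemoglobin. Pink to light red suggests roughly 0.5 to 1 g/L, against about 150 g/L in whole blood, so only a few red cells per thousand need to have burst. At 30 pg of haemoglobin per cell, however, your 200 μL then holds the contents of roughly three to seven million red cells, each carrying thousands of copies of its most abundant microRNAs. Cleanly drawn serum has roughly a tenth of that haemoglobin or less. Spinning cannot remove the released microRNAs, and your blanks, melting curves and calibrators will all pass because the extra signal is real microRNA.

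Normalization will not undo this selective addition. If, for illustration, a fifth of your commonly detected microRNAs rise by two cycles' worth, the mean Ct shifts by 0.4 cycles. Those microRNAs still appear about threefold higher, while unaffected ones appear about 25% lower.

Scarcity adds a separate limit. Spread over 742 assays, each well receives RNA from well under a microlitre of serum, so targets near Ct 35 may have only a handful of copies. They can differ twofold or drop out by chance in any pair, whereas abundant targets should barely feel this.

Expect the straw-coloured pairs to agree well, roughly within half a cycle to one cycle for well-detected microRNAs. The donors with a pink second sample will not agree across the panel: miR-451a, miR-16, miR-486-5p and miR-92a will probably appear severalfold higher, sometimes tenfold, with smaller false decreases elsewhere. Redraw those samples if you can, or exclude those pairs from the baseline estimate and the choice of normalizers. Screen every sample by absorbance at 414 nm and by the Ct of miR-23a minus that of miR-451a, treating values above about seven as likely haemolysis.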